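A2B5-positive, PSA-NCAM-negative: that surface profile picks out glial progenitors in spinal cord. In embryonic rat dorsal forebrain it picks mostly neurons, which share it and dilute the progenitors' transcripts however strictly one sorts.

The dye QUMA-1 travels badly too. Selective for four-stranded RNA in human cells, it draws much of its signal from DNA in malaria parasites, overstating the RNA. In both cases a new setting contains something else that passes the test.

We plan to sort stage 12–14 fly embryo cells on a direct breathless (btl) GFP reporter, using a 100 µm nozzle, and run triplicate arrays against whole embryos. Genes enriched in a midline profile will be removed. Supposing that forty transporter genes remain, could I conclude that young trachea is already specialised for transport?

My sole test of identity comes from microscopy, where the eye discards stray signal. Without that filter, everything positive gets pooled under one name. Other green cells would be my forebrain neurons or parasite DNA, and their transporters would be credited to trachea.

So I couldn't. The btl reporter also labels amnioserosa, lateral ectoderm and endoderm, none of which midline subtraction removes, and trachealess rises only about twofold. I should try another enhancer or two overlapping labels, validated by whole-embryo imaging and pilot qPCR for those tissues. If I keep btl, I'll call the cells reporter-positive and locate the transporters by in situ staining before claiming any for trachea.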